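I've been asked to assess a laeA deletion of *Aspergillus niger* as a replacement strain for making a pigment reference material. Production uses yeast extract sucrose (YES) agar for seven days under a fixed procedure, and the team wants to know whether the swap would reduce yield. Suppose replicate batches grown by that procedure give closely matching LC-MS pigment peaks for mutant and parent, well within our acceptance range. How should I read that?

A peak area records how much compound I recover from one strain under one set of growth conditions. Matching areas therefore tell me that the pigment yield holds up without LaeA under the conditions used.

When would that reading get me into trouble? It would if I stretched it into a claim that the pigment is independent of LaeA generally. Laboratory *A. niger* mutants of the N402 lineage keep making some compounds on YES that they largely or entirely lose on Czapek yeast autolysate agar. A question about the regulator's wider role would need at least two contrasting media on which the parent makes the pigment.

But our procedure is fixed, and these batches would be grown by that very procedure. A loss on some other agar would have no bearing on what we harvest. I would also be comparing amounts across replicates, so I would know more than that the peak is merely present.

I'll use YES alone. If the areas match as supposed, I'll report that the deletion strain meets the yield requirement in our process.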